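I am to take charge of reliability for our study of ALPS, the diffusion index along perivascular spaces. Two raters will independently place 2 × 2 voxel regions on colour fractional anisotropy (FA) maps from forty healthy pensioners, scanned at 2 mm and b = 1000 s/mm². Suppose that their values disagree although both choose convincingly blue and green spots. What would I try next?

My raters would be choosing among places that look equivalent, while the score responds to something they cannot see. Wherever a second influence adds to a measure, samples containing more of it get undeserved credit. I remember this from reward learning, where choosing the lower-valued option counts as exploring, although after a reversal it may just be a lingering habit.

Here the unseen addition would be left–right fibres threading through the main tracts. Whichever rater lands on more will report better perivascular diffusion. In a simple model, a 10% share in one region, with those fibres diffusing four times faster lengthwise than sideways, turns 1.40 into 1.53. Training both raters to choose the same spot could merely give them the same error.

Since crossings inflate ALPS despite pure colour and normal FA, I would change the map. I would calculate λ2/λ3, the middle eigenvalue over the smallest, and black out everything above 1.8. After checking that known crossings vanish and coherent tracts remain, I would freeze the threshold. Both raters would then start afresh, blinded, moving any region that includes a black voxel, and I would reassess their agreement.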